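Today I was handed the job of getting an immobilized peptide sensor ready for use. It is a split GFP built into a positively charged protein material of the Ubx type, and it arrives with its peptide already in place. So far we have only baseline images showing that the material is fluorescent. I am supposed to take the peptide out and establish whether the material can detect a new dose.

My instinct is to use acid with minimal salt, letting repulsion eject the peptide. But I also have to think about the surface left behind. The empty site has a negative border, and at neutral pH that border could attach to the positive scaffold. I might mistake a blocked sensor for a beautifully stripped one.

I will therefore screen the charges while stripping and while refolding. I will start with 1.25 M NaCl in 100 mM glycine-HCl, pH 2.0, followed by three washes with the same salt in 100 mM sodium phosphate, pH 8.0.

For Ubx, I expect 1.0–1.25 M to work. At 0.5 M the site should remain obstructed, whereas 1.5 M leaves a glow, perhaps from trapped peptide.

That explanation is unproven, and my construct may differ. I will cover 0.5–1.5 M in quarter-molar increments, incubating each condition overnight with and without 120 µM peptide. After normalizing to diameter, blue scaffold fluorescence and untreated material, I will pick the largest ratio between the paired samples.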